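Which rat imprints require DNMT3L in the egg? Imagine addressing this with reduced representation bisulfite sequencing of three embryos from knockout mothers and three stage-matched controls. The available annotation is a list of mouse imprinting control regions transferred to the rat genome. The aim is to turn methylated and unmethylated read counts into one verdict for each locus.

**Start with the alleles.** At a CpG, bulk methylation is approximately (M + P)/2, where M and P are the methylated fractions of the maternal and paternal copies. A maternal imprint gives (1 + 0)/2 = 50%. If the egg fails to establish it, the value approaches zero. This drop occurs wherever the imprint extends, regardless of the annotation.

**Add the sampling.** Reduced representation sequencing reads selected restriction fragments. It can cover the gap between two listed intervals well while barely touching either interval.

**Add the annotation.** Let I be the number of hypomethylated CpGs inside a locus's intervals, G the number in its gaps and F the number in its adjoining flanks. Strict overlap retains the fraction

I / (I + G + F).

A small I therefore cannot distinguish a locus with little loss from one whose measured loss lies mostly in G and F. In mouse embryonic stem cells lacking maternal DNMT3L, those two terms hold about half to nearly all of the hits at some loci. For rat embryos, assume neither that the boundaries hold nor that they fail. All three terms can be obtained from the same reads.

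**The procedure follows.**

1. Test single CpGs throughout the genome before applying the list, so that G and F survive. Start with at least 20 reads in each embryo, a difference of at least 25 percentage points and q ≤ 0.01.
2. Count covered CpGs inside, between and beside the intervals. Call a locus unassessable if none is covered.
3. Plot control and mutant methylation across those positions.
4. Retain boundaries where covered neighbours lack the drop from about 50% to very low values.
5. Merge or extend intervals to include adjoining hits that show the drop.

Base each rat locus's verdict on the resulting interval, and report every departure from the transferred coordinates.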